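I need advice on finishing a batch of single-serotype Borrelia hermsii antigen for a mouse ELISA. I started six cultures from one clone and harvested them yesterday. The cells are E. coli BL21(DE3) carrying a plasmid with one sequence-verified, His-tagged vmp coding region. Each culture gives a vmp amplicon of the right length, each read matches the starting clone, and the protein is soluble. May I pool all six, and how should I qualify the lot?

Yes, pool them and use your normal protein quality checks.

A clonal start fails to guarantee one serotype when the antigen comes from B. hermsii itself. That organism copies silent vmp genes into its expression site spontaneously, both in culture and in mice without antibodies. Cultures taken from SCID mice on day 10 should therefore be presumed mixed, which calls for earlier collection and individual typing.

Your cells, however, are E. coli with a single vmp coding region. They have no archive of silent vmp genes to copy from, so they cannot change serotype this way. Your PCR and sequence checks are sufficient for identity, and you can proceed as follows.

1. Keep a glycerol stock and plasmid DNA from the starting clone so that later lots have the same source.

2. Run a little of each harvest on an SDS gel, and combine those showing the expected induced band.

3. Lyse the pooled cells, clarify the extract and purify the protein on nickel resin by your usual procedure.

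4. Exchange it into storage buffer, measure its concentration, and check another gel for degradation and host proteins.

5. Confirm the product by immunoblot with an antibody against the intended Vmp.

6. Titrate the coating concentration against known positive and negative mouse sera. Include wells without antigen and wells coated with a mock purification from empty-vector cells, since sera may react with residual E. coli material.

7. Freeze small aliquots under one lot number, and record the coating concentration you selected.

Accept the lot if the protein has the expected size, binds the specific antibody and clearly separates your control sera. A harvest time course or a deep search for minority serotypes would add nothing to that decision.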